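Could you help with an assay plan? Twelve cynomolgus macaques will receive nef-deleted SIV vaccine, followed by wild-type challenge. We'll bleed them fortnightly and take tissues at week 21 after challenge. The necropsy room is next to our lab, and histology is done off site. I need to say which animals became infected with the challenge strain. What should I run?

Your tissues will be collected long after the event you want them to report. When a system disposes of something in the meantime, a late reading understates what was there. Brain imagers see this with manganese tracer: a region bright at six hours can be dim the next day, probably because the supply runs out while clearance continues. Your vaccinees may similarly suppress virus that did get in, and PCR alone would credit them with sterilising immunity.

Use strain-specific PCR to find the overt infections, then look for Nef, since the vaccine lacks it and PCR-negative animals can still bear its traces. Keep mesenteric node cells alive and measure T cell cytokines after about 14 hours with challenge-only Nef peptides at 5 µg/ml, ideally alongside unchallenged vaccinees. Have spleen stained for wild-type Nef, but test T cells whatever it shows, as memory can outlast antigen. List trace-only animals as probable controlled or cleared infections, distinct from both viraemic and entirely negative ones.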